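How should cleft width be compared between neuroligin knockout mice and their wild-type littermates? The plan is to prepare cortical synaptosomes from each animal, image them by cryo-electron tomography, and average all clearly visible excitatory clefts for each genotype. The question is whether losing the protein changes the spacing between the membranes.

Homogenization leaves some terminals with a sealed postsynaptic compartment and others with an open membrane patch. In one kind of rat hippocampal preparation, open clefts are several nanometers wider, while sealed ones resemble intact cultured synapses. If mouse cortex behaves similarly, unequal proportions could mimic or mask a phenotype.

Classify every terminal before measuring. Using fixed landmarks, measure about ten per class per preparation, ideally in three preparations per genotype. Reserve claims about native spacing for values checked against intact synapses. Test the knockout by comparing open with open and sealed with sealed.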